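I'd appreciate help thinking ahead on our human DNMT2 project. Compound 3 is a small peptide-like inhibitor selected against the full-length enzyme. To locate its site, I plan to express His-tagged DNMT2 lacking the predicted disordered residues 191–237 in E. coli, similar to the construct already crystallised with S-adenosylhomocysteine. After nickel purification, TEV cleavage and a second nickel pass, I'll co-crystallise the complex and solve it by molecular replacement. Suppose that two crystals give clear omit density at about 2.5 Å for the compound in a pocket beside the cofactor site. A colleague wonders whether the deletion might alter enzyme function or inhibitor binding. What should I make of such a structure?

I first ask what the deletion could do. To mislead, it would have to remove the true site or create a false one. Yet compound 3 was selected against full-length protein, and a similar truncation folds and binds S-adenosylhomocysteine. An accidental pocket that orders this very compound seems unlikely, although the loop could modestly affect affinity or tRNA handling.

Then I consider the handling. Leached nickel can bind peptides or promote cysteine oxidation, but a bridging metal would give conspicuous density. TEV leaves a short terminal remnant, its reducing agent mainly protects cysteines, and the second nickel pass removes the tag. None is likely to build a pocket.

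Could something else supply the density? Imidazole, solvent, precipitant, cryoprotectant or cofactor carried from E. coli can occupy cavities, but at 2.5 Å they should not reproduce a whole peptide-like molecule with its side chains. A search model lacking the compound cannot imprint it either.

I would take the structure as good evidence that compound 3 binds beside the cofactor site, very probably in full-length DNMT2 too, and use it to guide chemistry. Comparing activity and inhibitor affinity between the constructs would answer your colleague directly, and I expect similar values. The inhibition mechanism would still need kinetics.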